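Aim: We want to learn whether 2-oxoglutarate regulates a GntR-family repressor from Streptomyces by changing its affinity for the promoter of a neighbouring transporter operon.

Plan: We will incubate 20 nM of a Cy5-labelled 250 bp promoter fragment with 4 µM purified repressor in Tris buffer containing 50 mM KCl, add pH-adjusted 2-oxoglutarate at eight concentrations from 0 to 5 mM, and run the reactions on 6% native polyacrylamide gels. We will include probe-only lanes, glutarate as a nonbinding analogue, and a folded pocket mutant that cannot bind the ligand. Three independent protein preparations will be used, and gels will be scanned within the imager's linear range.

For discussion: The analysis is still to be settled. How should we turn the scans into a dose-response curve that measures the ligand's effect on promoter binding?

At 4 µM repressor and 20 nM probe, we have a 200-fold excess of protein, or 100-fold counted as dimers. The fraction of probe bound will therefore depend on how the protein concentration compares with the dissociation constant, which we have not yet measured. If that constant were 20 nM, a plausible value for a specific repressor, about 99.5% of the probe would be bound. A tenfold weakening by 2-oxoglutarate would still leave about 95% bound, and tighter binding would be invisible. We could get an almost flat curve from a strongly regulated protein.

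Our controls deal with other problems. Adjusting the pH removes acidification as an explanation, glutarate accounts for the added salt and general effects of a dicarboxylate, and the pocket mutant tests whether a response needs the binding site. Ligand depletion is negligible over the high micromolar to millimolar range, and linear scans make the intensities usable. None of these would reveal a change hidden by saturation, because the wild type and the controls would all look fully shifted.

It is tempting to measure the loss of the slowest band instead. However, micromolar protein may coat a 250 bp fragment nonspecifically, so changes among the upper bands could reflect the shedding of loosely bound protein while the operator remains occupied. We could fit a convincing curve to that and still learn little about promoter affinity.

That coating raises a more basic question: is all the probe that leaves the free band in a soluble complex? With micromolar protein and little salt, some could aggregate and stay in the wells or never be loaded. If 2-oxoglutarate merely kept the repressor soluble, free probe would rise with dose while operator affinity stayed the same. Glutarate and the pocket mutant would both be unresponsive, exactly as for true release.

We should therefore scan the wells too, and measure free probe, discrete complex, smear and well signal separately. We will divide each by the probe-only lane total, so that missing material shows up. Our curve will be discrete complex against 2-oxoglutarate for each preparation, using a protein concentration lowered to about half occupancy if 4 µM proves saturating. We will claim release only if lost complex accounts for the gain in free probe. If the gain comes from the wells or the missing fraction, we will suspect solubilization and measure affinity in cleared solution before concluding anything about regulation.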